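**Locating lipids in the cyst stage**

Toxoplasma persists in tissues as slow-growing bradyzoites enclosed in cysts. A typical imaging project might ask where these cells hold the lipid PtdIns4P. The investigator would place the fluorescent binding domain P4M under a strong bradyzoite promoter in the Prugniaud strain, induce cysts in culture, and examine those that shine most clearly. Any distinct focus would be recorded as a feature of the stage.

Such a focus must first be shown to exist independently of the reporter. In cultured tachyzoites, the fast-growing stage, of the RH strain, strongly expressed P4M often causes small vesicles to gather in an apical spot. They contain cargo of the secretory organelles called dense granules, and the cultures nevertheless look healthy. This behaviour cannot be assumed for Prugniaud bradyzoites, but if it carries over, a reporter artefact would be mistaken for a specialization of the cyst.

Prepare cysts of the same age with and without the reporter. About a day after expression begins, stain for GRA3 or another dense granule protein readily seen inside bradyzoites. Examine around 50 bright, 50 dim and 50 reporter-free cysts, judging clusters by the granule stain, which works equally in all three sets. The reporter-free cysts supply the baseline for this stage.

When all three rates agree, retain P4M and compare the focus with a Golgi marker such as TgSORTLR. When clustering follows brightness, regard the focus as induced. The first remedies to try are those effective in RH tachyzoites, namely dim cells or the lower-affinity probe GOLPH3. Repeat the staining, and adopt whichever leaves cargo looking as it does without a reporter.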